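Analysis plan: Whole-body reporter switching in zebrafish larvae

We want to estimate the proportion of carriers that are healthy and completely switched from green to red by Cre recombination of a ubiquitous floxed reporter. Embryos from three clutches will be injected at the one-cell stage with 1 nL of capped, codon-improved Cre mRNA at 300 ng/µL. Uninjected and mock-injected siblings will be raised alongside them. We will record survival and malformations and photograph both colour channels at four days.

We will keep the planned dose of 300 pg and analyse the results in the ordinary way. Picogram doses become a problem when Cre is supplied as TAT-Cre protein, which needs about 1 ng, probably because nothing replenishes it after injection. Our needles contain mRNA, which the embryo translates repeatedly. The protein requirement therefore does not apply, and we have no reason to raise the dose or to treat it as inadequate.

For each clutch, we will calculate the healthy fraction and compare it with both sibling controls. Among healthy carriers, we will classify larvae as fully converted, mosaic or unconverted. Full conversion will require uniform red fluorescence and an absence of green, because red also appears in mosaics.

The primary outcome will be the healthy fraction multiplied by the fully converted fraction. For planning, we expect roughly half of injected carriers to meet both conditions. We will report each clutch separately along with the overall estimate, and describe the outcome as conversion judged by fluorescence.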